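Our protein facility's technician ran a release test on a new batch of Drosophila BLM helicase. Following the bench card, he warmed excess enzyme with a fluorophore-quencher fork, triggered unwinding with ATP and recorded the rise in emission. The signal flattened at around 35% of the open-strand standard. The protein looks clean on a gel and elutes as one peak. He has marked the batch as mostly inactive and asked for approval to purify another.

Keep the batch for now. With enzyme in excess and free to rebind, the fraction of DNA opened does not measure the fraction of active protein. The card also prescribes a sequence of additions that can understate activity about twofold, even in a homogeneous preparation. That behavior is known from a single yeast relative, and the fly protein needs its own check.

Split one thawed aliquot. Give half five minutes with ATP and magnesium before adding the fork. Give the remainder five minutes with the fork before adding ATP. Temperature and all final concentrations must match. Confirm that little ATP is lost during the wait by multiplying basal kcat by the enzyme concentration in that tube and by the time.

For each half, calculate (plateau signal − intact fork signal)/(open standard signal − intact fork signal), and compare the rates too. If early ATP improves the yield, and does nothing for an ATPase-dead control, revise the card. Otherwise, examine inactivation, strand reannealing and ATP supply before repurifying.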